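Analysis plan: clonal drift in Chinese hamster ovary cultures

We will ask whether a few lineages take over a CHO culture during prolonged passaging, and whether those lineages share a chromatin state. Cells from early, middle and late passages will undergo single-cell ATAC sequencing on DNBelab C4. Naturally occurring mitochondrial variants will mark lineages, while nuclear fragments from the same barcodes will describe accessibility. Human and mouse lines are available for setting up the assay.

The customary preparation borrows formaldehyde fixation from the 10x mitochondrial protocol, but on C4 this can leave cultured cells with only a tenth to a fifth of their fragments from mitochondrial DNA (mtDNA). Coverage that thin could hide lineage markers. Cold methanol brings the share to around two thirds in some human and mouse lines and improves transcription start site (TSS) enrichment. The gain in hamster cells is unknown, so a pilot will precede collection.

**Pilot.** We will divide a human–mouse mixture and a CHO aliquot between the two fixatives, holding lysis and shallow sequencing depth equal.

**Methanol preparation.** Each centrifugation will last 5 minutes at 4°C.

1. Hold cells on ice for 10 minutes in 1 mL of prechilled absolute methanol.
2. Centrifuge at 300 × g, gently resuspend in 1 mL of cold PBS, and repeat the centrifugation.
3. Incubate for 10 minutes on ice in 100 µL of 10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40.
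4. Dilute with 1 mL of wash buffer, made identically but at pH 7.4 and lacking NP-40. Centrifuge and wash twice more, using 400 × g throughout.
5. Take up the pellet in PBS with 1% BSA and count with DAPI.
6. Make libraries with the DNBelab C Series Single-Cell ATAC Library Prep Set.
7. Align to references in which nuclear copies of mtDNA are masked.

**Decision.** Methanol will be adopted if it yields more unique mtDNA fragments per cell, retains adequate nuclear fragments and TSS enrichment, and holds cross-species mtDNA within about 1%. Worse contamination or nuclear signal will prompt changes to lysis and washes. Low yield in both arms will prompt a review of mtDNA copy number and permeabilization.

**Main analysis.** We will prepare every passage with the chosen fixative, defaulting to methanol if the pilot cannot be run. We will then group cells by shared variants and compare lineage frequencies and accessibility across passages.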